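A gel lane from a yeast DNA repair reaction can go almost blank when the mismatch sensor slightly outnumbers the polymerase's sliding clamp. The polymerase is still present, but the sensor may be monopolising the clamp it needs.

On agar, a dense fungus barely makes pigment in response to a nearby bacterium, whereas sparse growth colours clearly. Possibly too many cells divide the inducer among them. Both negatives may reflect too many claims on one supply.

**Exercise**

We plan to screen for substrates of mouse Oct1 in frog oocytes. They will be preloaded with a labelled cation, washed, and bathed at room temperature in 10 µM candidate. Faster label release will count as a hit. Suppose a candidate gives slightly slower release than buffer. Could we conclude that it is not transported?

**Solution**

Candidate and label would need the same carrier, and demand from one can depress service to the other. Oct1 stands in for the clamp or inducer, and release for the vanishing signal. A real substrate might thus be discarded.

Human OCT1 shows that substrates can inhibit efflux. Sumatriptan roughly doubles dobutamine retention within two minutes, perhaps acting from inside, even well below its uptake Km. Modest outside occupancy or undisturbed uptake cannot exclude this. Whether mouse Oct1 behaves likewise needs testing, so leave the candidate unclassified. Measure its own uptake in expressing and water-injected oocytes. Greater accumulation in the expressing ones would support transport, whatever the release screen says.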